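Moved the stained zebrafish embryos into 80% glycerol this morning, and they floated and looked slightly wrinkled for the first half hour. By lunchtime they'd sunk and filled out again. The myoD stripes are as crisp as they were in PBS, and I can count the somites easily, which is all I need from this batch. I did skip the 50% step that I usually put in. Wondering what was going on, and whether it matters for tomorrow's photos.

That was just osmosis and buoyancy, and it won't matter for tomorrow's photos. Embryos full of PBS are less dense than 80% glycerol, so they float. Water also leaves the tissue faster than glycerol gets in, so they shrink and wrinkle for a while. As the glycerol catches up, they fill out and sink, which is your sign that they've equilibrated. The 50% step only makes that transition gentler, and with crisp stripes and countable somites, you've lost nothing by skipping it.

Leave them in the 80% glycerol overnight, covered and in the dark at 4°C. The stain is stable there, and they may be a little clearer by morning. Let them reach room temperature before imaging so that the glass doesn't fog.

Mount them in the same glycerol they've been sitting in, since mixing concentrations makes swirls that blur the picture. A cut pipette tip makes transfer easier, and a coverslip bridged on tape or dabs of petroleum jelly lets you roll each embryo without squashing it. A dorsal view with anterior to the left usually shows both rows of myoD stripes best. Set the white balance on an empty patch of the slide and keep the exposure the same across the batch.

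I'd keep the 50% step for future batches where delicate morphology matters, moving them on once they sink. These ones are ready to photograph.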